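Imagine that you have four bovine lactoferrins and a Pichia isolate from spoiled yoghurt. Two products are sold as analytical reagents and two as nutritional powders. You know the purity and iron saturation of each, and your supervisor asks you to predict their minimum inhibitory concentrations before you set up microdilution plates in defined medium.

Look for fragments before predicting anything, using gel lanes with 2 and 100 μg of protein. Purity multiplied by unoccupied sites overlooks peptides that may be much stronger than their parent. Tentatively, since few products have been compared, expect fragment-rich, low-iron material to work at an eighth to a sixteenth of the intact protein's concentration.

Then test every product as supplied, iron-stripped and iron-loaded, rechecking protein after dialysis. A powder may stay active through dialysis and fail once loaded, yet stripping intact protein need not close the gap. That is why you vary iron and source independently.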